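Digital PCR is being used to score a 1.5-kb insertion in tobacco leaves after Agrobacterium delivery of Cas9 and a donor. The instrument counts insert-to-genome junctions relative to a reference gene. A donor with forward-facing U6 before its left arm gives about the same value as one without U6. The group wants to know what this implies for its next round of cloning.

With nuclease, guides and delivery matched, write the junction frequency as F = B × G, where B is the promoterless frequency and G is the gain for one promoter placement. Dividing by B gives G(left, forward) ≈ 1.

U6 outside the right arm, reading backward, meets different DNA on the other strand, so G(right, reverse) remains unknown and could be severalfold. Theory cannot yet predict it.

Therefore build that donor, measure all three in at least three independent experiments, and advance the largest F/B. Do this before replacing U6 or settling for a promoterless donor, which may produce no lines.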